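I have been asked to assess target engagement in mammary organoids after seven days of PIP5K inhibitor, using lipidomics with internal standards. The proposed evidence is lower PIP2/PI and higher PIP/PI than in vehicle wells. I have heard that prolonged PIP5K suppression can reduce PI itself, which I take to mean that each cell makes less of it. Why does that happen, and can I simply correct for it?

Seven days is a long time to suppress a pathway while using one of its lipids as my reference. Combined PIP5Kα/γ knockdown does lower measured PI per sample in MCF10A cells, with no significant viability loss. My explanation runs ahead of that observation, though. A dish containing fewer cells would give the same result as one whose cells each contain less PI, and I have yet to see whether these organoids show any fall.

So I cannot just apply a correction factor. Fewer cells would leave the ratios sound, whereas a fifth less PI per cell would hide an equal PIP2 loss and lift PIP/PI by a quarter, imitating engagement.

I will compare PI, corrected against its standard alone, in at least three matched organoid preparations. Its confidence interval must exclude any shift that would alter my verdict. Failing that, I will see whether an independent input measure is precise enough, though I would not count on it.

If neither passes, I will mark week-long engagement undetermined. Short exposure offers a practical test, without any promise of a better answer, so I will then run a 30-minute dose series against vehicle, recheck PI and confirm with a second inhibitor.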